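With ten millimolar magnesium in the tube, the repair enzyme APE1 swiftly cuts DNA where a base is missing. Attach a peptide to that site and it barely cuts at all. You might call the site resistant, yet with little magnesium and slightly acidic buffer, it is slowly cut. Nobody knows why.

Now take walking. Researchers estimate stability from how fast similar strides drift apart, fitting a line to a rising curve. But the rise ends sooner for vertical force than for sideways pressure position. One fitting window can include the plateau of the first and only part of the second's rise.

These cases share no mechanism. In both, a setting that is right for one subject misrepresents another.

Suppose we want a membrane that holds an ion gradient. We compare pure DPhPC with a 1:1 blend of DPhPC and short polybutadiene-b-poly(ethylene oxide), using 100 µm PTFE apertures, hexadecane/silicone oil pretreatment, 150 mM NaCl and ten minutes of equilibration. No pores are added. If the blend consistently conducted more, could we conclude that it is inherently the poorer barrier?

Here too, different subjects receive one recipe, so part of any gap may measure how well the recipe fits each. Our buffer, or fitting window, is the oil that stays behind to support the membrane's edge. We risk charging the blend with a leak that belongs to its pairing with that oil.

Indeed, this hybrid is reported to leak when silicone oil is present and to seal with hexadecane alone. Pure DPhPC manages with either. Neither the size nor the mechanism of the leak is established.

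So we couldn't draw that conclusion. Test both compositions with both pretreatments, on several independent membranes each, calculating G = [I(V) − I(0)]/V. Excess conductance confined to the hybrid with silicone would indicate an incompatibility. Then judge the barriers on silicone-free films, both pretreated with 4% v/v hexadecane in pentane.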